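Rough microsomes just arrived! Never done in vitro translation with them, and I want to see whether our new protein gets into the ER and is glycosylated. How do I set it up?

Translate your protein with and without microsomes, then test for a glycosylation shift and protease protection. For 25 µL, use 17.5 µL nuclease-treated reticulocyte lysate, amino acids minus methionine, about 10 to 20 µCi of 35S-methionine, RNase inhibitor, 0.2 to 0.5 µg capped mRNA and 1 to 2 µL microsomes. Incubate at 30°C for 60 minutes, with membranes present from the start because import is usually cotranslational. Run yeast prepro-alpha-factor alongside as a glycosylation control.

Split the microsome reaction four ways: untreated, Endo H after denaturation, proteinase K, and proteinase K plus 1% Triton X-100. Use protease at 0.1 to 0.2 mg/mL for 30 minutes on ice, stop with 5 mM PMSF, then transfer into boiling sample buffer. Run a gel and phosphorimage.

Each glycan adds about 2 to 3 kDa, which Endo H reverses. Protection that disappears with Triton shows import even without glycosylation, though a membrane protein may leave only a protected fragment. Signal cleavage can mask one glycan's shift, so trust the digest.

If translation or import is weak, titrate microsomes from 0.5 to 3 µL, since excess inhibits translation. Pelleting them through 0.5 M sucrose cleans up messy lanes. On first thaw, snap-freeze single-use aliquots and store at −80°C, because repeated thawing costs activity.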